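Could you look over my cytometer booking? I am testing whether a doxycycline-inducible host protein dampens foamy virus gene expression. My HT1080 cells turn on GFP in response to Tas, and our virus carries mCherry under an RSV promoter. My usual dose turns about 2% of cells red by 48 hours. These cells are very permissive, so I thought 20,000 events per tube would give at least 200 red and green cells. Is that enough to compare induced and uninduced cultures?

Book time for ten times as many uninduced cells, and possibly a hundred times as many induced ones. Your estimate assumes that half the red cells turn green, but a tenth is a better starting guess. The RSV promoter makes mCherry even from silent or defective genomes, whereas Tas has to get started from a weak internal promoter. Your tube might contain only 40 double positives.

1. Keep this virus. With mCherry linked to Tas, you would see only cells already making Tas, and overlap could stay high despite strong inhibition.

2. Run a low-multiplicity pilot with and without doxycycline. Measure f, the red fraction of all cells, and p, the green fraction of red cells. The one-in-ten guess has a narrow basis, so let your pilot replace it.

3. Size each condition using N = k/(f × p), where k is the number of double positives wanted. The relative standard error of p is about sqrt((1 − p)/k), so 400 gives roughly 5%. At f = 0.02 and p = 0.1, you need 200,000 cells. If induction takes p to 0.01, you need two million, and more if f also falls.

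4. Report the mCherry titer together with p. With your construct, inhibition of the internal promoter should show mainly in p, so titer alone could understate it.

5. Test the indicator with an unrelated vector expressing linked mCherry and Tas constitutively. Most red cells should turn green, although this may supply more Tas than infection does.

6. Check integration by counting drug-resistant colonies from a single-cycle vector with a constitutive resistance gene, with and without induction. Include an integrase inhibitor control.

7. Exclude secondary spread by adding that inhibitor at 24 hours and confirming that the 48-hour result is unchanged.

Finally, do not describe red-only cells as latent unless you can reactivate them. Defective genomes or effects of the cassette would look the same.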